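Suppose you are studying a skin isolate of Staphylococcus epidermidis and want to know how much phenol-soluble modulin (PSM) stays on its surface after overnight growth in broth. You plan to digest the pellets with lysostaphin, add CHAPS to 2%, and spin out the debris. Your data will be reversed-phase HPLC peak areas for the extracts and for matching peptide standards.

**1. Why might this extract give too low a figure?**

In overnight S. aureus Newman cultures, the same preparation recovers less PSM than washing intact cells, despite releasing more proteins. The cause is unsettled. The loss is not established for S. epidermidis, but you cannot assume that its lysate represents a total.

**2. How would you test for loss in this isolate?**

Incubate replicate pellets with lysostaphin or buffer alone. Bring both to 2% CHAPS in equal volumes, clear them, and compare PSM per cell equivalent. Consistently lower yields after digestion show loss without explaining it. Equal or higher yields do not exclude loss, since PSM released from inside could hide it.

**3. Which preparation should supply the surface measurement?**

Use a wash of intact cells. Pellet 5 ml at 2,300g for 20 minutes, vortex in 300 µl of 6 M guanidine hydrochloride for 10 minutes, and spin at 20,400g for 5 minutes. Prepare the supernatant for HPLC, quantify it against your standards, and report extractable surface PSM.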